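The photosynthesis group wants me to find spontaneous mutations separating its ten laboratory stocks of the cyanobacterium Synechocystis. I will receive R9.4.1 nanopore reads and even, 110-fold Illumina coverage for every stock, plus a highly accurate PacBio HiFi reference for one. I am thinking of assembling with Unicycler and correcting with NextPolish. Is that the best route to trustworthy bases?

I should consider the nanopore polisher medaka too. In closely related Salmonella Newport genomes assembled from equivalent data, it increases errors from tens to thousands, yet following it with NextPolish leaves severalfold fewer than NextPolish alone. Whether Synechocystis behaves likewise needs checking. If it does, my plan would leave avoidable errors posing as mutations.

I will finish the stock with the HiFi reference twice. One copy gets one medaka round, using the appropriate basecaller model, and then four NextPolish rounds. The other gets just the four NextPolish rounds. After aligning the end products with MUMmer, I will settle each disagreement against the reference, skipping poorly supported regions. Medaka's intermediate output gets no vote.

My office mate asks, "Does anybody understand why getting worse first would help?"

The explanation is unsettled. Long reads might mend repeats that confuse short-read alignment, although only about a third of Unicycler's errors in Newport lie there. My comparison works without an explanation. If the medaka copy wins at most sites, every stock gets medaka. Otherwise, I will use NextPolish alone.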